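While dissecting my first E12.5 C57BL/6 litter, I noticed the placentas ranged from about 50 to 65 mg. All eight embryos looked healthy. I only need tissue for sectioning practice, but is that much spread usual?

Yes, that is a normal spread. Your placentas fall within about 13% of the midpoint, and the weights are reasonable for E12.5. Littermates differ by several hours of development while the placenta is growing quickly, and sex and uterine position contribute too. A little extra decidua or a drop of PBS can also add several milligrams. With eight healthy embryos, all of them are fine to use.

For cryosectioning practice, fix overnight in 4% PFA at 4°C, wash in PBS, and leave in 30% sucrose until they sink. Halve each one just beside the cord insertion, embed it cut face down in OCT, and start with 10 µm sections at about minus 20°C. That orientation shows the decidua, junctional zone and labyrinth together, and a quick H&E will tell you whether you are cutting squarely.

If weights matter in a later experiment, trim the cord and membranes the same way each time and blot briefly before weighing.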